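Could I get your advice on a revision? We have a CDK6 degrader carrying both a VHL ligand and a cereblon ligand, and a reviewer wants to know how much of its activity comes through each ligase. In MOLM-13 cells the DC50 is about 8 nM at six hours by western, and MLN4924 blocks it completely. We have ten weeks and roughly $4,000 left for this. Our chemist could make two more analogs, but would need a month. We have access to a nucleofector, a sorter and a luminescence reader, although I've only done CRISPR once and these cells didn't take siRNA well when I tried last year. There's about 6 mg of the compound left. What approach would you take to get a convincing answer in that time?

I'd test the unchanged degrader in CRBN, VHL and double knockout pools, made by nucleofecting Cas9 protein with two or three synthetic guides per gene, alongside a nontargeting control. This usually works in MOLM-13 despite poor siRNA results, and should cost roughly $2,000.

Meanwhile, as independent evidence and your fallback, try competition with 10 µM pomalidomide, 50 µM VH298 or both, added an hour ahead.

Validate pools and competition by resistance to dBET6 or MZ1. Blot the pools, sorting clones only if knockout is below about 85%. Then run six-hour dose responses in triplicate, plus a short time course, since redundancy can hide at endpoint. Report DC50, Dmax and rate for each route, because their contributions needn't sum to 100%.

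The cis-hydroxyproline and N-methyl glutarimide analogs, each disabling one arm, are optional support. The epimer may reach higher intracellular levels and match the parent through CRBN alone, hiding a real VHL contribution. If you make it, check that it matches the parent in VHL knockouts, and compare their exposure by live versus lysed CRBN NanoBRET if funds allow.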